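A microbiologist would naturally assume that an additive which leaves early growth unchanged is harmless. Yet heat recordings from cultures show that later metabolic phases can be sensitive, and that shifts in maximal rate and nutrient affinity can cancel within one rate. Any single figure built from opposing contributions can misrepresent them all.

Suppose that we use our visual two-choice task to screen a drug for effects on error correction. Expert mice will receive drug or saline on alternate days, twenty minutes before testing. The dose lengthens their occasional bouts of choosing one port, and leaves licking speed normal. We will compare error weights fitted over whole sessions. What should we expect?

Our weight also merges opposing contributions. Attentive mice may switch after errors, while disengaged mice make many errors and stay put. Longer bouts should therefore push the drug weights towards repetition, even past zero, and we could wrongly report damaged error correction. Unlike growth phases, bouts recur unpredictably, so the primary analysis must infer them trial by trial.

1. Screen both conditions for flat, positive error weights across seven lags, and for repetition that mounts with each further error.
2. Fit a hidden-state choice model (GLM-HMM), selecting from one to four states by held-out likelihood.
3. Identify engaged states by their accuracy on easy trials, and assign trials at 0.8 posterior probability.
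4. Compare drug with saline within engaged and disengaged trials separately, reporting error counts for each.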